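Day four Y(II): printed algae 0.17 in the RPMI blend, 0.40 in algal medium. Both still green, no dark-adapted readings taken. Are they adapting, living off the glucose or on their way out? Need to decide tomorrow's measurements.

My best bet is that they are alive and still adapting to the blend, which can take four to seven days. Salt can add stress, along with alkaline drift if the RPMI is outside CO2, streptomycin if present, or heat if that group is warmer. Glucose could contribute in Chlorella, but Chlamydomonas reinhardtii cannot live on it. One Y(II) reading cannot separate adaptation from decline, and colour lags damage by days.

Check how they entered the blend, too. Scenedesmus moved from strontium crosslinking into an RPMI blend directly, or after only a quick rinse, can look normal and then die over several days. Other strains and crosslinkers may differ.

Tomorrow I'd measure these in order, on three constructs per medium:

- Take Fv/Fm after 20 to 30 minutes of darkness, zeroing on a cell-free gel in the matching medium. About 0.6 to 0.7, or close to the control, means photosystem II is largely intact. Below about 0.4 suggests substantial stress or damage.
- Repeat Y(II) after five minutes at growth irradiance, with identical temperature and probe distance, since unequal light alone can produce a large gap.
- Check the pH straight out of the incubator. If it is above about 8, refresh the medium and supply CO2 or add 10 to 25 mM HEPES.
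- Measure oxygen in light and darkness if you can, which shows whether they are still net producers.

Then move some blend constructs into algal medium and others into fresh blend, and reread at 24 and 48 hours. If your strain uses glucose, also give some controls algal medium with glucose matched to the blend.

Good Fv/Fm with Y(II) rising in the blend means they are adapting, so give them a few more days. Recovery only in algal medium means reversible inhibition, so lower the RPMI fraction, if any mammalian partner tolerates that, or introduce it in steps. If glucose alone reproduces the drop, especially with higher dark respiration, make a lower-sugar blend using glucose-free RPMI. Falling Fv/Fm with no rescue means they are probably dying. I'd then reprint and soak for five minutes in algal medium immediately after crosslinking, leaving a few unsoaked to check that it helps. If soaked prints also decline, start at 25% RPMI under dimmer light.

If time is short, do Fv/Fm and the transfer back to algal medium.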